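Dear student,

Whenever unlike things are tested under one condition, the result partly measures how well each tolerates that condition.

Chemists meet this when they compare light-driven catalysts in a solvent rich in DMSO, chosen to dissolve greasy iridium complexes. One rival, deazaflavin, oxidises that solvent and decomposes faster as a result. It looks second-rate, although it works very well in aqueous buffer. Equal treatment has handicapped one entrant, which brings me to your plan.

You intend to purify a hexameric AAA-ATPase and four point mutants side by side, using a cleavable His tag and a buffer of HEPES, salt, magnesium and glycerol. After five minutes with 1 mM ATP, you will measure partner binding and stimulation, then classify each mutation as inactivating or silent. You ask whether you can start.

Not quite yet. Your mutants are the catalysts, and your nucleotide-free buffer is their common solvent. A variant that fares badly without nucleotide can seem unable to bind, while another can look normal because its raised basal activity is hidden. Unlike the chemists, we don't know the mechanism, though ADP may stabilise fragile variants. Nor can we simply switch buffers, since ADP can lower wild-type yield and binding.

The nucleotide present during purification can decide a mutant's apparent phenotype, and your five minutes with ATP won't undo it. Divide every batch of cells before lysis, wild type included. Purify half as planned and half with 1 mM ADP in every buffer, changing nothing else. Equalise ADP in the final assays, compare each mutant with wild type prepared the same way, and report both results before assigning any label.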